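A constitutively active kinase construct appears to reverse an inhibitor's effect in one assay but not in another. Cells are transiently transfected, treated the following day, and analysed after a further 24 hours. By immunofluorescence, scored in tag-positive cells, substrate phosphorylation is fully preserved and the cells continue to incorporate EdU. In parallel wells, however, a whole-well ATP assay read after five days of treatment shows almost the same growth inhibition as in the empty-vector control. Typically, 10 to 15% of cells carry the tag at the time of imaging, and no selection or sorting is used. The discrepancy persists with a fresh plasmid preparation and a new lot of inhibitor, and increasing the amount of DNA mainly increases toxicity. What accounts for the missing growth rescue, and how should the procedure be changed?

The rescue is most likely being diluted by untransfected cells. Imaging scores only expressing cells, whereas the ATP assay measures the whole well, where 85 to 90% of cells start out fully sensitive. Transient expression also fades over five days, so even the rescued minority loses protection.

The best fix is a stable pool made by lentiviral transduction or piggyBac, preferably doxycycline-inducible because chronic kinase activity can be selected against. Select or sort until at least 80% of cells express on induction, and induce 24 hours before adding inhibitor. Run a full dose response alongside empty-vector and kinase-dead pools, normalising each to its own vehicle control. Seed so that vehicle wells remain subconfluent, and confirm with cell counts, since inhibitors can change ATP per cell.

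For a quick check with existing reagents, repeat the transfection and score tag and EdU on treatment days one, three and five. Enrichment of tagged, cycling cells under drug relative to vehicle supports real rescue, while disappearance of the tag in both conditions indicates loss of expression. If stable lines are impractical, sort for co-transfected GFP at 24 hours and shorten treatment to 48 to 72 hours.

Should a uniformly expressing pool retain substrate phosphorylation yet still stop growing, the rescue is only short-lived, and another inhibitor target probably limits longer-term growth. In that case, if the drug also inhibits other isoforms of your kinase, knock down each separately and measure growth before looking at another pathway, since your construct restores only one.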